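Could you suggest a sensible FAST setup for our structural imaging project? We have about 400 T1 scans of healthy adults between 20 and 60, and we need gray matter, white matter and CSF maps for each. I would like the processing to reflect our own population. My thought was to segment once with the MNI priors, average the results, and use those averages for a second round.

Keep the two rounds, but run the first with no priors. MNI maps can bias FAST even if they merely initialize it. Every scan then leans the same way, so the average leans too, however tidy it looks.

Split your sample by decade, build a template for each group, warp the prior-free partial volume maps onto it, and average each tissue. For round two, register the matching set to each person, passing the maps with `-A` and the transform with `-a`. Add `-P` so that they guide the final labels as well.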